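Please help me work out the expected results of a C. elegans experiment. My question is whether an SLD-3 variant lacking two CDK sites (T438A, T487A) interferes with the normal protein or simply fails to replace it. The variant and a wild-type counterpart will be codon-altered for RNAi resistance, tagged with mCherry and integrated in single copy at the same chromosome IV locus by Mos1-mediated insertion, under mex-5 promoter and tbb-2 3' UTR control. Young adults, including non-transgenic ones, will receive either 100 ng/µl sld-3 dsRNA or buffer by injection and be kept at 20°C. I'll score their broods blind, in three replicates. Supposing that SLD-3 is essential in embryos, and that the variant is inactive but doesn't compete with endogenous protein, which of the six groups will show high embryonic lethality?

Let's follow the SLD-3 that an embryo receives. It starts as message in the mother's germline, made from the endogenous gene and, where present, the transgene. The injected dsRNA spreads to the germline and destroys the endogenous message. Could it take the transgene's message too? That would need shared sequence, either in the targeted region or nearby where secondary small RNAs arise. With the coding sequence recoded and a tbb-2 3' UTR, we expect it to escape.

Next, the message becomes protein and is loaded into oocytes. RNAi leaves existing protein behind, so the first embryos laid after injection may hatch in any group. That would dilute the lethality, but it should fade over roughly the first day, so we score later embryos separately. We could also lose transgenic protein through germline silencing. It would take a substantial loss to prevent rescue, and single-copy insertions with these regulatory sequences usually express well. We can check mCherry in both lines, while rescue by the wild-type version tests the tag and expression level.

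Finally, the protein has to support replication. After buffer injection, all three strains retain endogenous SLD-3, and we have assumed that the variant doesn't compete with it. After RNAi, non-transgenic embryos have too little SLD-3, wild-type transgenic embryos have a working replacement, and variant embryos have only an inactive one.

So we expect high embryonic lethality in exactly two groups: non-transgenic animals given dsRNA and variant animals given dsRNA. The three buffer groups and the wild-type transgenic animals given dsRNA should stay near background. The group that answers your question is the variant with buffer, where healthy broods indicate failure to replace, while raised lethality would indicate interference at this expression level.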